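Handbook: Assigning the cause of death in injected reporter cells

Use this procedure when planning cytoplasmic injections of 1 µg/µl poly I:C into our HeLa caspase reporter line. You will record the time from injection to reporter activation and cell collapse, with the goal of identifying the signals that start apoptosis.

1. Inject parental, PKR-null, TRIF-null and double-null cells. Examining cytosolic sensors alone misses TRIF, which maximal, prompt killing also requires.

2. Pretreat another parental dish with 20 µM chloroquine for six hours. Inhibiting endosomal acidification lessens death even after injection.

3. Give PKR-null cells expressing gyrase B–PKR 10 nM coumermycin A1, 5 µg/ml external poly I:C, or both. TRIF signalling is nearly harmless until PKR acts, at least partly by lowering cFLIP.

4. Compare 12-hour survival curves, and judge TRIF's contribution with PKR active.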